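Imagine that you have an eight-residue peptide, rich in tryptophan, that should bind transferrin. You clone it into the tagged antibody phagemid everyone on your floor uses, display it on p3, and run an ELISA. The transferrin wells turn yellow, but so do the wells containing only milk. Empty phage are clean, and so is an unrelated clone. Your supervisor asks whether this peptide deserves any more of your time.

Move it before you judge it. A greasy peptide and that vector's long tagged linker can stick as a pair, and neither control contains the pair. So delete the tags and amber codon, leaving just three alanines between peptide and p3. Titrate old and new phage at equal virion concentrations on transferrin and on milk, including both empty vectors. If only the milk signal fades, keep the peptide. If it persists, look at plastic or blocker binding. The evidence behind this is slim, which is why you run both versions.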